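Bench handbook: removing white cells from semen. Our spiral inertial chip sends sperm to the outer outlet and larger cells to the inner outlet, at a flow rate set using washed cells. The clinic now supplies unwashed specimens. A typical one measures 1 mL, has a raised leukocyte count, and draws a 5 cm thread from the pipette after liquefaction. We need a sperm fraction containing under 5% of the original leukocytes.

Most people would dilute heavily, run once, and check sperm recovery. With semen this viscous, most leukocyte-sized particles can follow the sperm outward even at 50-fold dilution, while sperm focus normally.

1. Dilute 1 mL to 50 mL. Each pass roughly halves the volume, and the final 3 mL must exceed the dead volume.
2. In a test run, add fluorescent 10-µm beads, because sperm counts cannot reveal failed separation.
3. Run four passes at the established flow rate, recirculating the outer output and discarding the inner. Keep going if the first two remove little. They mainly condition the fluid, apparently by clearing gel-like material that displaces large particles from the inner wall. Later passes purify.
4. Count beads and sperm after each pass. Multiply the individual bead retention fractions to get total carryover, since retention changes between passes.
5. Stop once imaging shows beads at the inner wall and carryover is below 5%. If focusing never returns, dilute further or prewash.

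The gel explanation is unconfirmed and beads are surrogates, so verify removal with a leukocyte stain.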